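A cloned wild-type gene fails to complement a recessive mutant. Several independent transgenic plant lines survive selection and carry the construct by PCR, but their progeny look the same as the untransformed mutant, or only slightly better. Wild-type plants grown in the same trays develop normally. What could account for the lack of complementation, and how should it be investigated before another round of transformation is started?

Most likely the transgene isn't making enough functional protein, since PCR shows only its presence. Suspect an inadequate promoter, missing introns, silencing, a cloning error or an interfering tag. Otherwise, the wrong gene was cloned, or a second mutation contributes.

Sequence the whole plasmid, check the gene model and genotype the scored progeny, because segregation can dilute rescue. Then measure transgene RNA in the affected tissue against wild-type levels, and protein if possible. If the slightly improved lines express most, expression is probably limiting.

Meanwhile, cross the mutant to an independent null allele. Mutant F1 plants confirm the gene, whereas normal ones call for remapping by bulked-segregant sequencing.

If the gene holds up, transform an untagged genomic fragment with 2 to 3 kb upstream and 1 kb downstream, and screen about twenty lines, favouring single-copy insertions.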